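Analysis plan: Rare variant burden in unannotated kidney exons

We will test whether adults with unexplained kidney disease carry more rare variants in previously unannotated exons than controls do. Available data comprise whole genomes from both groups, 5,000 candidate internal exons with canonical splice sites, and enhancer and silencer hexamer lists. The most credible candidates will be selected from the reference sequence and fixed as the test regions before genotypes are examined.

Selection will use contrast with adjacent introns, because exonic density alone admits pseudo-exons from uniformly favorable regions and would dilute any burden signal. For each list, we will calculate (De − Di) / max(De, Di), defined as zero when both are zero. De is the motif-covered fraction of the sense-strand candidate, excluding 3 nucleotides per end. Di is the corresponding pooled fraction for 100 intronic nucleotides per side, omitting the nearest 20 upstream and 6 downstream. Positive enhancer and negative silencer values will favor selection, with thresholds cross-validated on known exons and pseudo-exons.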